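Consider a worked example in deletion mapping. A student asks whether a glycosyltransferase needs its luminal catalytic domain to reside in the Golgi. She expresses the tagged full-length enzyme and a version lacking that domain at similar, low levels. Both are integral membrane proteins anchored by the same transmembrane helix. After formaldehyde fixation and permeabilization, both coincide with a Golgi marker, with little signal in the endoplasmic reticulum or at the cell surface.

Most people would first compare marker overlap in the fixed images, and here that is appropriate. Such images can mislead when a protein cycles through the cytosol, since processing may remove soluble molecules or dislodge bound ones. Evidence on this is mixed, so those proteins need a live check of the organelle's share of fluorescence.

These constructs, however, both span the membrane and have no soluble pool to lose. Score overlap across independent transfections as usual. If the two match, conclude that the catalytic domain is dispensable for Golgi localization.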